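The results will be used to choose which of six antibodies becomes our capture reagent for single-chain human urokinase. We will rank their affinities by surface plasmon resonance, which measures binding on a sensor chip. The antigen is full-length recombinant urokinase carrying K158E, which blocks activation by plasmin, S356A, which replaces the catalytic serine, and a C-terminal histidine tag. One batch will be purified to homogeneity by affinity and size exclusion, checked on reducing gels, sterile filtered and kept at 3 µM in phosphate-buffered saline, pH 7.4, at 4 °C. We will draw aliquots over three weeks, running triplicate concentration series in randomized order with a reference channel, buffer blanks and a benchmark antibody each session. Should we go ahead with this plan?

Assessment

Over three weeks, the main question is whether the last session sees the same antigen as the first. Single-chain urokinase has slight intrinsic activity, and traces of plasmin-like protease can convert it to the two-chain form, which antibodies might bind differently. Here, though, K158E removes the activation site and S356A removes the catalytic nucleophile. Cleavage elsewhere would need a contaminating protease to survive two purification steps and work at 4 °C. That is unlikely, and the reducing gels will establish that we start with an intact chain.

Physical loss could also matter, because the fitted association rate depends on the concentration we assume. At roughly 50 kDa, 3 µM is about 0.15 mg/mL, enough that tube walls should take only a small fraction, yet hardly a concentration that encourages aggregation. Size exclusion removes existing aggregates, and filtration guards against microbial growth. Even a 10% loss would shift apparent affinity by only about 11%, leaving dissociation rates untouched. Randomized order keeps such drift from consistently favoring one candidate, and the benchmark antibody would show a meaningful change between sessions.

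Then we should consider whether the engineered protein represents the urokinase we want to capture. The catalytic serine is recessed, so alanine there should barely alter the surface. K158E reverses a charge on an exposed loop, and the tag extends one end, so an antibody binding exactly there could behave differently. However, these are local changes in a protein of about 411 residues, and nothing we know of the six candidates points to those sites. The substitutions also keep the antigen in the single-chain form we care about. Because it is monomeric, avidity should not distort its binding to antibodies on the chip, while the reference channel and blanks handle bulk signal and baseline drift.

None of these risks looks likely to change which antibody wins, and we can be reasonably confident in the ranking. We should go ahead as planned.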